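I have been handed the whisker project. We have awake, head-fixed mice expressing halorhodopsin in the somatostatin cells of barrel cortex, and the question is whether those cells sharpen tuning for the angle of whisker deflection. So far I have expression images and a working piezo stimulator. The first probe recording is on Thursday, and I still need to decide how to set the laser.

I must start dim, without deflections, and stop raising the light once spontaneous firing clearly increases. Firing is my guide because brightness doesn't measure silencing. Surveying every power is tempting, but strong suppression could erase sensory responses and leave the cortex irreversibly bursty, spoiling even my interleaved controls. That warning comes from auditory cortex, is unquantified, and doesn't match every lab's experience. So I'll check light-off rates, burstiness, and whisker responses before any illumination, after calibration, and at the end. If they shift and stay shifted, I can't trust a null.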